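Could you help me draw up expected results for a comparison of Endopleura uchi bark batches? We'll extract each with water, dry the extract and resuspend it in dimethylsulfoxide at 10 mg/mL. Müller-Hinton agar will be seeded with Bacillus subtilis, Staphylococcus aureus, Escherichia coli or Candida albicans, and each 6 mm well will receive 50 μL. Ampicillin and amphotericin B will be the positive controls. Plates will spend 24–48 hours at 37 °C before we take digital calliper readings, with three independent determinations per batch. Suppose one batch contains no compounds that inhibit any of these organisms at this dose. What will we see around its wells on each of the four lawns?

You should see no inhibition zone on any of the four lawns. Bacillus subtilis, Staphylococcus aureus, Escherichia coli and Candida albicans should all grow up to, or essentially up to, the edges of that batch's wells in all three determinations. Record this as "no inhibition", which is 6 mm if your diameters include the well, or 0 mm of clearing beyond it.

Each well receives 0.5 mg of inactive extract, so the only remaining candidate for producing a halo is the dimethylsulfoxide. It can inhibit growth, but it is weak, needing sustained concentrations of roughly 5–15%, with Candida towards the sensitive end. Your 50 μL mixes freely with the water in the agar and diffuses quickly. By the time it has spread about a centimetre from the well's centre, a matter of hours, it averages roughly 4% in a plate 4 mm deep, and it keeps falling. Cells at the rim may be slowed briefly, but they have 24–48 hours to grow in. The solvent should therefore leave at most a trace at the edge, too little to make this batch look active.

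The bark may tint the nearby agar brown, with the lawn continuing across the tinted area. For comparison, ampicillin should give clear zones on the three bacterial lawns, assuming susceptible strains, and amphotericin B should give one on Candida.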